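A parasitologist would naturally assume that a lipid probe marks structures that were already there. In Toxoplasma, however, a plentiful, high-affinity PtdIns4P probe generates a cluster of vesicles and then labels it, probably because it withholds lipid needed for their maturation.

Similarly, heavy expression of slow calcium indicators makes normally quiet neurons in the mouse dentate gyrus easier to excite, possibly through calcium buffering. Both observers end up recording a state that their reporter helped to produce.

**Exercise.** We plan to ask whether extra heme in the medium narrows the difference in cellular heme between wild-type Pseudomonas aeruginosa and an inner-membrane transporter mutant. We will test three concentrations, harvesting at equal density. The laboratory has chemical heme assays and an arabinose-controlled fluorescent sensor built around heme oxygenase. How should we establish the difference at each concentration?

**Solution.** A reporter that draws on the pool it measures can help create the phenotype. Heme corresponds here to the lipid or calcium, except that it is destroyed rather than bound, so even a little enzyme may matter. We might spend the experiment trying to correct a shortage that the deletion alone never causes.

Omitting arabinose does not provide a sensor-free baseline, since the promoter leaks. Possibly for that reason, a deficit seen by fluorescence and chemistry can persist uninduced, yet reverse without the construct. At each concentration, grow both genotypes with empty vector beside any sensor cultures. Assay washed cells chemically, normalize to biomass, and ask whether the empty-vector mutant-to-wild-type ratio approaches one.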